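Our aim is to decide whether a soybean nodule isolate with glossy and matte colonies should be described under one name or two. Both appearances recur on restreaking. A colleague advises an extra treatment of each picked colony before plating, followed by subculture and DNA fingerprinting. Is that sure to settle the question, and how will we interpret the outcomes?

Without dispersal, two distinct bacteria can persist through streaking and nodule passage and be mistaken for one dimorphic strain. Yes, the advised treatment, vortexing in buffered sodium deoxycholate, has worked where routine purification failed. It is not guaranteed, and it has not been tested alongside plain buffer.

We will choose a dilute concentration that leaves both types alive, so that selective killing cannot pass for separation. Part of a colony will be restreaked as a control. The rest will be vortexed at maximum speed for five minutes, half with detergent and half without. After dilution plating and at least a week of growth, we will subculture several colonies per type and obtain BOX-PCR fingerprints.

Loss of a type only with detergent will prompt a repeat at lower concentration. Continued production of both types will be reported as unresolved purity. Stable, matching lines will be treated as probable variants of one strain. Stable lines with reproducibly distinct fingerprints will be identified and characterized separately.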